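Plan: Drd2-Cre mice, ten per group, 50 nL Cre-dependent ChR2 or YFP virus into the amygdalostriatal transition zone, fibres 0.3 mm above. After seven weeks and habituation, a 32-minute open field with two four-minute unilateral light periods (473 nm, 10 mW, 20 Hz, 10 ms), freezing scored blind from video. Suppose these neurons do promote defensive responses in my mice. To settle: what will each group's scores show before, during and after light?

I picture a Drd2 neuron beneath the fibre. After seven weeks it has ample ChR2, but like other striatal projection neurons it rests hyperpolarised and fires little while the habituated mouse explores. Then light arrives from 0.3 mm away, comfortably strong enough to open its channels, for 10 ms in every 50 ms.

Will it still respond in the fourth minute? ChR2 partly desensitises within seconds, and the cell may miss pulses, but a sustained photocurrent remains and the 40 ms gaps let it repolarise. Abolishing the effect would require most recruited cells to fall silent, whereas some weakening is much likelier. The cell also warms a little, but average power is only 2 mW, giving roughly a few tenths of a degree, and YFP mice receive the same exposure.

I also wonder whether its output could simply stop the mouse moving properly, since driving the striatal indirect pathway suppresses movement. To explain the scores, that would have to produce repeated bouts of complete stillness. A unilateral 50 nL injection here should recruit little of the motor striatum, and one-sided motor disruption would more likely cause turning or lopsided movement. Immobility scores alone cannot prove fear, but given that these neurons promote defence, motor incapacity is the weaker explanation. The same videos should show normal posture and coordinated movement between bouts.

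When the light stops, the channels close within tens of milliseconds, although the defensive state may take longer to subside.

I therefore expect low, similar freezing in both groups before light. During each light period, ChR2 mice should freeze more than at baseline and more than YFP mice, in intermittent bouts accompanied by lower average speed. Afterwards their scores should fall back towards baseline, possibly with brief carryover. YFP mice should show no light-linked change, at most a gradual rise in resting immobility as the session goes on.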